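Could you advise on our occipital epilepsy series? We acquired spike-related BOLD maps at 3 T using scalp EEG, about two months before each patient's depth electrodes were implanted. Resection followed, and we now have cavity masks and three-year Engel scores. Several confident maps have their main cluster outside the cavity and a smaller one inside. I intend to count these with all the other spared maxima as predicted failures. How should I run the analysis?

Go ahead with that grouping. I would withhold a prediction for such maps if contacts had been inside the head during scanning, since local signal loss can make the important cluster look secondary. Your scans preceded implantation, so the depth electrodes cannot have altered the ranking. Cross-tabulate resected versus spared maxima against Engel I–II versus III–IV, and apply Fisher's exact test. Pooling is an accepted approach for scalp recordings, although experience differs among centres, so check your own predictive values and their intervals before using them clinically.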